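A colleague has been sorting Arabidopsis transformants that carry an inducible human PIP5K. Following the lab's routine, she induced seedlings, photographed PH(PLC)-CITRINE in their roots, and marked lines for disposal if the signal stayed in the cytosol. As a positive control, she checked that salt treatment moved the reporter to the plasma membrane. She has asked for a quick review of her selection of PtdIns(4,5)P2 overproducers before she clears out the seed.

The seed should stay, because the rejected lines may include her strongest. In roots, this reporter can miss essentially the entire increase caused by the kinase. The salt control shows that it responds to salt, but does not establish that it detects the kinase's product. Having plenty of unbound reporter available is no guarantee either.

She should redo the selection by lipid analysis, including all rejected lines and the parent. Each needs at least three induced and three mock samples, labeled with ³²P-orthophosphate for about 20 hours. After extraction, thin-layer chromatography and phosphorimaging, she should divide the PtdInsP2 and PtdInsP signals by total labeled phospholipid. If isotopes are unavailable, phosphoinositide mass spectrometry is an alternative.

A line passes when its mock levels resemble the parent's and induction reproducibly raises both the PtdInsP2 fraction and PtdInsP2/PtdInsP beyond the parent's response. Twofold is a sensible but unvalidated threshold, which she should check against her replicate scatter.

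Her imaging time would be better spent on PH(FAPP1). Release of this PtdIns4P sensor from the plasma membrane supports kinase activity, though it does not quantify the product.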